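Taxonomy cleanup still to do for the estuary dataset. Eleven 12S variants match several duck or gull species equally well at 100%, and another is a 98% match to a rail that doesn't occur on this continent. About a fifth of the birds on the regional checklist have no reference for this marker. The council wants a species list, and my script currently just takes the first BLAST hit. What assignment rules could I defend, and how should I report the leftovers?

I'll replace the first hit with a lowest common ancestor rule, checked against the regional checklist, because the order of tied BLAST hits means nothing. I'll retrieve up to 500 hits, require at least 95% query coverage and apply these rules.

- I'll name a species at 99% identity or better, provided it occurs regionally, beats other local candidates and has no unsequenced close relative here. Single-base margins get a manual check.
- Ties go to the lowest rank shared by the plausible local species. The eleven duck and gull variants become groups such as Larus sp., with candidates listed.
- Matches from 97% to 99% go to genus where the hits agree, and weaker ones to family or above.
- The rail becomes unidentified Rallidae. It's probably a local relative without a reference, so I'll check which rails are missing.

The council gets a list of confident species, followed by unresolved groups, each counted only if it must represent an additional taxon. An appendix will give unassigned variants, thresholds, the database date and the birds lacking references, noting that their absence from the list says nothing about their presence.

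Before sending it, I'll rerun at 98% and 100% and flag names that change. If an ambiguous bird matters for management, I can try a second marker or check local survey records.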